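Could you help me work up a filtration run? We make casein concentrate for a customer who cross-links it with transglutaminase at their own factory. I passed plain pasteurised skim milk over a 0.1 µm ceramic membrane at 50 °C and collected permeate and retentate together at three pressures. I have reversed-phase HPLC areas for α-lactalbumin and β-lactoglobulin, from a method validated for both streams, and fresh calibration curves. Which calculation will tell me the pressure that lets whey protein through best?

You can calculate transmission directly from your HPLC concentrations. The time to distrust them is when transglutaminase has acted on the milk before sampling. Cross-linked material then seems to share retention times with the whey proteins, so a full-sized peak can hide missing monomer and electrophoresis is needed as a check. Your feed was plain milk, and the enzyme only enters at your customer's site, so that concern does not touch these samples.

Start by reading each area against its calibration curve and multiplying by the dilution factor. Make sure that the retentate injections fall within the calibrated range.

Next, for each protein and pressure, take transmission (%) = 100 × permeate concentration ÷ retentate concentration. Pair samples that were collected at the same moment, once the flux had settled.

Finally, plot transmission against pressure with the replicate scatter. If throughput matters, also multiply permeate flux by permeate concentration, because the pressure with the highest transmission may not move the most protein per hour. You can choose your setting from those figures without an additional assay.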